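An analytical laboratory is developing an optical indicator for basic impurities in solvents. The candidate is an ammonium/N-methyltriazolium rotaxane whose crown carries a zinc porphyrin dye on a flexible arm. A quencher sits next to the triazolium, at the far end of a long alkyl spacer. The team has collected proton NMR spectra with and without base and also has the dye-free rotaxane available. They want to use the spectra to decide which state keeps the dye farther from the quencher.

The flexible arm is the important detail, because it lets the porphyrin approach parts of the thread that the crown does not occupy.

**1. What should the team expect from the N-methyl signal, and what would it imply about distance?**

They should first ask what the dye can reach in each state. The protonated dication is probably the more compact form, drawn together by electrostatics and π-stacking, with the porphyrin shielding the empty triazolium. Shuttling weakens that contact. The methyl should therefore move about 0.6 ppm downfield with base, opposite to an undecorated shuttle. An extended drawing puts the dye far from the quencher before base is added, yet that may be when they are closest. The optical response could thus run backward.

**2. How can they separate ring movement from folding?**

They should locate the ring using other signals. Deprotonation should change the triazolium C–H by around +1.5 ppm, the CH₂ next to it by +0.7 ppm, and the CH₂ groups on either side of the ammonium by −1.2 ppm. Given that pattern, a downfield methyl is no sign of failure. Next they should switch the dye-free compound, where the reversal should disappear. Movements of 0.1–0.4 ppm at protons distant from both stations offer further evidence that the indicator folds.

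**3. How should they estimate the separations?**

They should search the conformers of each state several times, using a tool such as CREST with GFN-xTB. Closed, half-open and open structures should all be kept and classified by solvent-accessible surface area and zinc contacts. Each is scored as G = E(gas, DFT) + G(thermal) + ΔG(solvation), because thermal and solvent terms can reorder flexible structures. Populations are proportional to exp(−ΔG/RT). Distances deserve trust only if the populated structures also explain the unusual shifts. Implicit-solvent models do not prove folding, so the team should also measure the optical response directly.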